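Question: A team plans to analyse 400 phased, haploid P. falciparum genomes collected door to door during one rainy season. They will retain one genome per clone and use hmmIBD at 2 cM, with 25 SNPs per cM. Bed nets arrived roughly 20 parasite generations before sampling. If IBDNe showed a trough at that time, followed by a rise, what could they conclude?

Model answer: Missed short segments are the obvious suspect, but hmmIBD performs well at this density and cutoff. The weakness is clustered sampling, which gathers members of the same family. An estimator that reads sharing as evidence of few ancestors can turn those families into a population contraction, and assign it to the wrong period.

Adjacent homes may hold sibling parasites, which clone removal leaves in place. In simulations, segments with an ancestor less than 1.5 generations back account for part of a dip near generation 20. The match with the nets could thus be coincidence, and the rebound illusory.

The team can report only the broad trend and a possible artifact. Results elsewhere are mixed, so they should test a matched, smooth simulation with and without those segments. Since real segment ages are unknown, they should also prune at several thresholds reaching a quarter to half of the genome, calibrating this unproven proxy by simulation. A 4 cM cutoff is no test, as it keeps sibling segments and weakens older estimates. Claiming a bottleneck or recovery requires independent evidence.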